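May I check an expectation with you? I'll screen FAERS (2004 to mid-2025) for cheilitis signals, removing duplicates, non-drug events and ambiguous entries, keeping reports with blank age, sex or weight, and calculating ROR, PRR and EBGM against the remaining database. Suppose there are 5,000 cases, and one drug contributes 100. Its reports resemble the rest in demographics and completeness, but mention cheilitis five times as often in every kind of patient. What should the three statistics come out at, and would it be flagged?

Let's draw the two-by-two table, using roughly 18 million cleaned reports for illustration. The other drugs contribute 4,900 cases, a rate of about 0.027%. Our drug's rate is five times that, about 0.136%, so its 100 cases come from roughly 73,000 reports. The PRR is 5, and because cheilitis is so rare, the ROR is almost identical. EBGM uses an expectation that includes the drug's own reports, about 20.3 cases, giving an observed-to-expected ratio of 4.9. With 100 cases, shrinkage lowers that only slightly.

Now suppose all three agreed and we were still wrong. They share one table, so the fault would lie in what went into it. Could keeping reports with blank age, sex or weight do that? Missingness would have to be strongly associated with both the drug and cheilitis reporting. Here completeness and demographics match, and the ratio is five in every kind of patient, so pooling doesn't distort it. Dropping those reports would mainly cost us precision.

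Duplicates that escaped cleaning would also fool all three. But bringing the ratio down to two would require about 60 of our 100 cases to be extra copies, with no similar duplication elsewhere. Nothing suggests that after deduplication.

So we expect an ROR of about 5.0, with a 95% interval of roughly 4.1 to 6.1, a PRR of about 5.0 with chi-squared around 300, and an EBGM of roughly 4.8 with a lower bound near 4, depending slightly on the fitted prior. The drug would comfortably be flagged on all the usual criteria: an ROR lower limit above 1, a PRR of at least 2 with chi-squared of at least 4, and an EB05 above 2. That establishes disproportionate reporting, which alone doesn't give incidence or prove causation.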